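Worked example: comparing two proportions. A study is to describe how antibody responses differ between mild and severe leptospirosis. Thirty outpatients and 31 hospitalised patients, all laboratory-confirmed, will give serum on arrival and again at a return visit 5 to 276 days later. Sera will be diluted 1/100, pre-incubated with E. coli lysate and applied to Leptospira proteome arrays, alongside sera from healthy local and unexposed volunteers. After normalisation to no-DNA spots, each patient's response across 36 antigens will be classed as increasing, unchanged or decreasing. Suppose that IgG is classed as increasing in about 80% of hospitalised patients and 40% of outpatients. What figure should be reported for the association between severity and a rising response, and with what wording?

I make the counts about 25 of 31 against 12 of 30, and my first question is whether the sampling schedule could produce that gap. Roughly, IgG rises over the second to fourth weeks of illness and wanes over months to years. A five-day interval could miss the rise, and a nine-month interval could miss the peak, but a broad window between them should capture it.

If both groups truly rose 80% of the time, timing would have to conceal half of the outpatient rises and none of the hospital ones. That is about 12 patients, which requires a large, systematic difference in follow-up, and a wide overall range does not show one. Arrival times probably differ by a few days, but severe cases tend to present later, with IgG already climbing, which would shrink their measured rise. I would tabulate days from onset to each bleed by group, though I doubt timing explains the whole gap.

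I also wonder about saturation at 1/100, since a patient with strong existing IgG could have little room to rise. Hiding a response would require most of the informative spots among 36 antigens to be near their ceiling in those dozen patients. That seems unlikely across antigens of differing reactivity, and the arrival intensities would reveal it. Still, an unchanged response can mean already high, so I would not call these patients non-responders.

I would report a risk ratio of 2.0, with a 95% confidence interval of roughly 1.3 to 3.2, and an absolute difference of about 40 percentage points, roughly 18 to 63. The odds ratio of about 6 is easily misread with such a common outcome. My wording would be: "Hospitalised patients were about twice as likely as outpatients to show increasing IgG between presentation and follow-up 5 to 276 days later (80% versus 40%, unadjusted for sampling time)." This describes an association without claiming that either causes the other.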